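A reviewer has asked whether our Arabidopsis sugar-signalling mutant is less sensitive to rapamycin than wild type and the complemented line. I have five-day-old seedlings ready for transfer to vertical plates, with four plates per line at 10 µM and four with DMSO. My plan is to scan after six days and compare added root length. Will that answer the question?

It may not, because even wild type can regain full growth within two days, making every line look resistant by day six. Precipitation might explain this, though evidence for the fading is limited, so check on your medium.

Tick each root tip's position on the plate at transfer, then daily. Calculate R = mean growth that day on rapamycin / mean growth that day on DMSO, separately for each line. If R rises back towards 1, compare all three lines within the same inhibited interval, probably days one and two, and show the reviewer the entire time course.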